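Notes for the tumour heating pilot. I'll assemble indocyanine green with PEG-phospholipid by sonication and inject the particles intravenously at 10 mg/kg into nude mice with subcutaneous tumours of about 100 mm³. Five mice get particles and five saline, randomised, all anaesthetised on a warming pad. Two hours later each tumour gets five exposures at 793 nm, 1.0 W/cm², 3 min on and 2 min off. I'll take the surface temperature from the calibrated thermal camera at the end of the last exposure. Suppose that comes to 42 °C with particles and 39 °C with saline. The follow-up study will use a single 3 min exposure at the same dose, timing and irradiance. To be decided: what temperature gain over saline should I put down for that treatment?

The subtraction gives 3 °C, but that describes the fifth exposure, and I need the first. Would the absorber be the same by then? Indocyanine green bleaches readily under near-infrared light, through singlet oxygen attack and thermal degradation. PEG-phospholipid gives only partial protection. Each exposure delivers 180 J/cm², so the dye has received 900 J/cm² by my reading. That is ample to destroy much of it, and two-minute pauses should allow little replenishment from blood. Losing half would roughly halve the extra heating.

Could accumulated heat push the other way? Some will carry over, but a tumour this small gets much of the way to its plateau within three minutes and cools substantially between exposures. Saline subtraction also removes the background contribution. I doubt the remainder offsets the bleaching.

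So I shouldn't put down 3 °C. A single exposure on fresh dye will probably give a larger gain, possibly severalfold larger, which could take the tumour from mild warming into tissue damage. I can't calculate the figure from the final reading. I'll record temperature throughout the pilot and use the particle-minus-saline difference at the end of the first 3 min exposure, also noting any earlier peak.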